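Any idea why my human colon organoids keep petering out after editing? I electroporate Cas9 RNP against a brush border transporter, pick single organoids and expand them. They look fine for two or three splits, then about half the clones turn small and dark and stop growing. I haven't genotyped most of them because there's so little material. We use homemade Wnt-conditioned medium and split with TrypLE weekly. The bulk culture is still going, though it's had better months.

My best bet is weak Wnt-conditioned medium, with weekly TrypLE pushing small clones over the edge. The bulk culture flagging too suggests a shared problem, and small, dark organoids are typical of stem cells being lost to differentiation.

Split the bulk and, if you have it, the unedited parent into your current medium and either a proven batch, commercial medium or medium with about 0.5 nM surrogate Wnt. Better growth within a passage or two would settle it. Check the R-spondin and Noggin too, use fresh A83-01 and SB202190 if they're in your recipe, and test both organoids and producer cells for mycoplasma. If Wnt is the culprit, thaw early producer cells and check future batches with a TOPflash reporter.

The next suspect is handling. Split clones by size, which may mean every 10 to 14 days, and keep them dense at 1:1 or 1:2. Break them into fragments mechanically or limit TrypLE to about three minutes, then give 10 µM Y-27632 for two or three days. Move the struggling clones into the best medium now, without splitting them.

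Less likely, the knockout itself hurts growth. Most brush border transporters matter mainly in differentiated cells, but you can't tell without genotyping the failures. A few fragments in 10 to 20 µL of proteinase K lysis buffer, heat inactivated afterwards, are enough for PCR and Sanger sequencing, so sample the dying clones now and every new clone at its first split. If failures include unedited clones, culture is the likelier cause. If they are consistently the biallelic knockouts, and frameshifts decline in the bulk over time, suspect the gene and switch to inducible CRISPRi or assay freshly edited pools.

For the next round, start from a healthy early passage, include a control guide and pick about 24 clones, since some loss is normal. Freeze some bulk as soon as it recovers so that you can reclone without electroporating again.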